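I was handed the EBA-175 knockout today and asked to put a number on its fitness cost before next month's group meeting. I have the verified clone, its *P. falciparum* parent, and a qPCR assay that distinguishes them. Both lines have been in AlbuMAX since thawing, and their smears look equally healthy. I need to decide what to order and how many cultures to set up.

The natural first move is to mix them in their current medium and watch the ratio. But what would a flat line tell me? A ligand knockout can nearly keep pace in AlbuMAX and still lose rapidly in human serum, so I could miss most of the cost. Support for that is limited and concerns a different ligand, which means I have to test mine.

I will order one lot of compatible, non-immune serum and make two media from a common base, with either 10% serum or 0.5% AlbuMAX II. Each line gets two cycles in each before mixing, or I might just measure its reaction to the switch. That means four adaptation flasks.

Then I will run both competitions together, starting replicate wells with synchronized rings at 1:1 in the same blood. I will sample at the start and each cycle through cycle eight. After calibrating the qPCR, I will fit ln[p/(1−p)] against cycle for the quantifiable knockout fractions p and take s as minus the slope. My slide will show two costs and the cycle-by-medium test, marked provisional until I repeat with fresh serum and another donor.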